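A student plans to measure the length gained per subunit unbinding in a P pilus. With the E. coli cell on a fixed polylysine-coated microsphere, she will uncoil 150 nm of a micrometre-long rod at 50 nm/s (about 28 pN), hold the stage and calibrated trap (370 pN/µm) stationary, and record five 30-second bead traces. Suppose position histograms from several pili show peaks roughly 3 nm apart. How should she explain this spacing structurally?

A P pilus rod is a helix of PapA subunits. When one leaves the stack, its contribution to the length rises from about 0.75 nm to roughly 5 nm. With the stage fixed, this extra length lets the bead move toward the trap centre, lowering the tension.

Could recoil of the pilus then hide part of the step? A 3 nm movement lowers the force by only 1.1 pN, but what matters is relative stiffness. The true length gain is the bead step multiplied by (1 + trap stiffness/tether stiffness). Ignoring this requires a tether far stiffer than the trap's 0.37 pN/nm, which is unlikely for a long rod, an uncoiled chain and a cell in series. An illustrative 1 pN/nm tether would turn a 4.1 nm gain into a 3 nm step.

She should therefore interpret the peaks as probable single-subunit transitions, with their spacing reduced by tether elasticity. Before assigning a structural length, she should measure the tether's elastic stiffness near 28 pN and correct the spacing, or use a force clamp.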